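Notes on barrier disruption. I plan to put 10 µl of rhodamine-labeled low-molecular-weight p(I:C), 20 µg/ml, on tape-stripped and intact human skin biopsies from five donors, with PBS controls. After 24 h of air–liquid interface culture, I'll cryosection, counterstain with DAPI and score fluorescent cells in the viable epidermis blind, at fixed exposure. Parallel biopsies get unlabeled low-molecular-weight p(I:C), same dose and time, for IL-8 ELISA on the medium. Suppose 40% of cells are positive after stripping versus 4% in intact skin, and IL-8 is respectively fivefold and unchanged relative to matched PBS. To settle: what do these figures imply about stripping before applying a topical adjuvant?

I'll start with what the rhodamine does besides glow. It could alter how well the RNA stimulates its receptors, but my IL-8 comes from unlabeled RNA, so that cannot affect the activation result. Skin nucleases could also release fluorescent fragments that travel more easily than the full duplex. That stops me equating every positive cell with intact p(I:C), but inactive fragments alone wouldn't explain a fivefold IL-8 response in the parallel biopsies.

The tape removes stratum corneum, and it also injures keratinocytes, which releases IL-1 and induces IL-8. Cutting and culturing the biopsy add to that. However, my stripped PBS controls experience all of this, so the fivefold rise is on top of the wound response. Stripping might also make cells more responsive to RNA, but the tenfold difference in labeled cells points to better access, and any priming would be part of the pretreatment's practical benefit.

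Then there's the droplet, which hydrates the surface and could run over the cut edge into the medium. To mislead me, it would have to bypass the barrier substantially, and mainly in stripped samples. Intact skin shows only 4% positive cells and no IL-8 rise, which argues against general leakage or much permeabilization by PBS. Spilled RNA would also be heavily diluted, since I apply only 200 ng. Freezing, sectioning and DAPI staining are the same for both groups, and the PBS sections show me the autofluorescence.

I'd take the figures as they stand. Intact stratum corneum largely excludes this p(I:C) formulation, while stripping lets it reach the viable epidermis and provoke an innate response. That supports stripping before applying this adjuvant at this dose. Whether it improves antigen-specific immunity is a further question that uptake and IL-8 at 24 hours don't answer.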